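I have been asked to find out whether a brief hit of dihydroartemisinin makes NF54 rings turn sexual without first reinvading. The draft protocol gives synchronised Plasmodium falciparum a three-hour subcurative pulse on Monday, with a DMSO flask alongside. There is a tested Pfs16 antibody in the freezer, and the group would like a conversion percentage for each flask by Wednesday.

Wednesday is too early for that number. The antibody would give me marker positivity, which can climb in drug-pulsed rings without any extra gametocytes developing. My DMSO flask cannot reveal this, because the effect comes with the drug. The evidence for it is slim, but I can check by taking both readouts from the same flasks.

After Monday's washout I will add N-acetylglucosamine to stop asexual multiplication, keeping an unblocked portion to confirm that most parasites survive. On Tuesday, before rupture, I will measure each flask's parasitaemia. On Friday, day 4, I will count only D-shaped or elongated gametocytes on Giemsa smears.

Percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia. I will show gametocytaemia too, in case the denominator has shrunk, and smear both flasks again later to look for delayed development.

The antibody can go on aliquots held with ML10 until about 48 hours after invasion. If only that readout rises, I will tell the group that Pfs16 positivity increased and that increased conversion is unconfirmed.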